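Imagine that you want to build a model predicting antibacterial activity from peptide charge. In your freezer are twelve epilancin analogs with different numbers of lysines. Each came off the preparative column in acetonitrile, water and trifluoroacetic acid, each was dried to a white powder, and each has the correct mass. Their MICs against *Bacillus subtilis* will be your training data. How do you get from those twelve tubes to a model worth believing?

Most of you would add water and start diluting. But trifluoroacetate remains on the basic residues, and amounts that bacteria would never notice can make an epilancin look far weaker. Your model could mistake counterion effects for structural ones.

So treat all twelve identically. Take each up in 2 mM hydrochloric acid, freeze it, and lyophilize to dryness, for three rounds or more. Then add water, quantify, and collect your MICs. The evidence comes only from epilancin 15X, so check your analogs by comparing both salts at equal molarity, with replicates.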